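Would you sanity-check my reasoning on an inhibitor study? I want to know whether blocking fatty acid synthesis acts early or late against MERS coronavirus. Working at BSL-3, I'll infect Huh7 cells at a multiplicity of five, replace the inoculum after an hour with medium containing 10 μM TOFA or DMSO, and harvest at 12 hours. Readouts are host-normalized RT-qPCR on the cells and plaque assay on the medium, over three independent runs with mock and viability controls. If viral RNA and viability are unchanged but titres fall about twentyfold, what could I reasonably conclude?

I read this as essentially a single round of infection, since nearly all cells are infected at the outset and spread should contribute little. Unchanged cellular viral RNA then suggests that translation of the replicase and RNA synthesis proceeded about normally, while the plaque result shows a 95% loss of infectious output.

Could TOFA simply be impairing protein synthesis or secretion in general? Viability alone would not exclude that. However, the impairment would probably have to be severe to explain a twentyfold fall, and it would have to develop within eleven hours. A major translation block should also reduce viral RNA, which depends on newly made replicase. A near-complete secretion block is unlikely from briefly inhibiting acetyl-CoA carboxylase in healthy cells that retain their existing membranes. A modest contribution is possible, but I doubt it explains the result.

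I also consider whether TOFA carried over in the medium could suppress plaques in the assay itself. Titration normally dilutes the sample by orders of magnitude, taking 10 μM well below a concentration likely to have such an effect, so I would dismiss that too.

I would conclude that TOFA acts mainly late under these conditions, after RNA synthesis, on the production or release of infectious particles. These readouts do not distinguish among structural protein maturation, assembly, exit and reduced infectivity per particle. Because the drug arrives after the first hour, they also say little about whether prior lipid depletion would affect entry. Measuring viral RNA in the medium and cell-associated infectivity would help locate the late defect, and rescue with palmitate would tie it to fatty acid synthesis.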